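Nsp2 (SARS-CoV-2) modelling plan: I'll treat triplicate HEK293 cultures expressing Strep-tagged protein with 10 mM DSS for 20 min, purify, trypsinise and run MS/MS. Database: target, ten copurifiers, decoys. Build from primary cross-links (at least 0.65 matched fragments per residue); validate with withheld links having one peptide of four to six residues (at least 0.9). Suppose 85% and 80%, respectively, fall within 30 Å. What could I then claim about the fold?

DSS joins lysines whose alpha carbons lie within about 30 Å, and each link is identified from fragments of its two peptides. A peptide of four to six residues gives few fragments, so could my validation links be largely chance matches? That is unlikely here, because they face a stricter threshold of 0.9 fragments per residue, the database holds only eleven proteins, and decoys track the error rate. False matches would also join essentially random lysines, of which perhaps a third, as a rough estimate, would lie within 30 Å in a protein this size. They would therefore pull agreement down, and 80% against 85% leaves room for few of them.

The 85% mainly shows that the model fits its own restraints, while the 80% shows that it predicts links it never saw. I could claim that the overall fold and domain arrangement are supported by withheld in-cell cross-links, at domain-level resolution in the regions covered. I'll report both percentages with link counts and keep the short-peptide set as validation.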